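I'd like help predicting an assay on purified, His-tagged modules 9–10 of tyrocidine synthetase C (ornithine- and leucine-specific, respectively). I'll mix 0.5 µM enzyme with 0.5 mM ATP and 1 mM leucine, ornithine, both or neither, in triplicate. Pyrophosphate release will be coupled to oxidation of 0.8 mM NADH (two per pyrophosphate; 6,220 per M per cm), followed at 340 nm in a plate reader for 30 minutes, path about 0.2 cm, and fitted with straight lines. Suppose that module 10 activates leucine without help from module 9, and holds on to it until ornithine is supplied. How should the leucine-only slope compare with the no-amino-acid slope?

The two slopes should be practically indistinguishable, even though module 10 is activating leucine.

Your assay needs repeated turnover to give a measurable slope. Each activation releases one pyrophosphate, but if module 10 then holds its leucine, the reaction stops. You would get one pyrophosphate per enzyme as the adenylate forms, or about two if leucine passes to a phosphopantetheinylated carrier domain and a second adenylate fills the vacated site.

Would that be enough to see? At 0.5 µM enzyme, one round releases 0.5 µM pyrophosphate and oxidises 1 µM NADH. Multiplying by 6,220 per M per cm and 0.2 cm gives an absorbance drop of about 0.0012, or 0.0025 for two rounds. Your starting absorbance is about 1.0, so this is roughly 0.1–0.25% of the signal, comparable to ordinary plate-reader noise and drift. The burst will also probably be over within seconds to a few minutes, much of it before your first reading, so it would contribute almost nothing to a line fitted over 30 minutes.

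Slow hydrolysis or escape of the bound intermediate could add a slight slope, but that would measure how quickly the enzyme loses leucine, which on your supposition is very slowly. With both amino acids present, you could see a sustained slope, provided the carrier domains are primed and the product is released so that the enzyme can cycle. It would then be easy to conclude, wrongly, that leucine activation requires ornithine.

To test activation directly, use leucine-dependent ATP–pyrophosphate exchange, which reports the reversible adenylation step without needing product release. Alternatively, add hydroxylamine to discharge the activated leucine and allow turnover, after checking that the coupling enzymes tolerate it. Measuring radiolabelled leucine covalently loaded onto the protein would show whether it is retained.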